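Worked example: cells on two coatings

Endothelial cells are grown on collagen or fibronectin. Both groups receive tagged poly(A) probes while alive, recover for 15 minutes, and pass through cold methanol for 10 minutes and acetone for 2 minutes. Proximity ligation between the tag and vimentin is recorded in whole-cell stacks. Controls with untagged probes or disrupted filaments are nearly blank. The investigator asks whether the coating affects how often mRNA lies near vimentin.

Probes hybridized in living cells are already bound at fixation, so the protein partner determines the fixative. For vimentin, undercounting is a concern after paraformaldehyde, which can reduce ligation signal without dimming ordinary staining. These cells received methanol and acetone, which suit vimentin, and the analysis can proceed as usual. Divide each cell's puncta count by its RNA probe volume, and calculate the percentage of probe volume overlapping ligation signal. Compare the coatings across independent experiments, reporting any difference as a relative change in proximity.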